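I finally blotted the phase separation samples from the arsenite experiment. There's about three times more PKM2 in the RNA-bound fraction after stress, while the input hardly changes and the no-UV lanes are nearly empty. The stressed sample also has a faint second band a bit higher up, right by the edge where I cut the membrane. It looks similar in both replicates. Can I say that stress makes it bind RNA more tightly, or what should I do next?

Not yet. You can say that arsenite increases UV-dependent recovery of PKM2 in the RNA-bound fraction about threefold in two replicates, with little change in total protein. That is encouraging, but crosslinking doesn't measure affinity. More PKM2 molecules may be binding, perhaps because arsenite releases mRNA from ribosomes. Alternatively, the contacts may crosslink more efficiently, or the stressed sample may simply have yielded more RNA.

First, rerun your leftover samples on an uncut membrane, since the cut may have hidden more signal. The upper band is most likely PKM2 with residual RNA attached, so split the sample and give half an extra digestion with RNase A and T1 for 30 to 60 minutes at 37°C. If it collapses into the main band, quantify the fully digested lane. If it persists, consider a modified form or antibody cross-reaction. Look for it in a longer exposure of the input, and check its identity by knockdown or with a second PKM2-specific antibody. If it is PKM2, quantify it separately, against its own input band if visible, since a minor form may bind RNA differently from the rest.

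Next, do at least a third biological replicate, with and without UV for both conditions. Measure the RNA recovered before digestion, express bound PKM2 relative to input, and run a twofold dilution series to check linearity. Probe for a couple of established RNA binders, such as HuR and PTBP1, and a negative control such as tubulin. If the binders all rise threefold too, suspect a general change in recovery. A sample treated with RNase before phase separation should lose the signal.

For independent confirmation, immunoprecipitate PKM2 from crosslinked cells, trim and end-label the RNA, and compare RNA signal per recovered protein for each PKM2 band. If the antibody pulls down poorly, try oligo(dT) capture followed by a blot, though this only reports on polyadenylated RNA.

Agreement between methods would justify saying that stress increases RNA association. To claim tighter binding, you would need binding curves against a defined RNA, using PKM2 purified from stressed and unstressed cells.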